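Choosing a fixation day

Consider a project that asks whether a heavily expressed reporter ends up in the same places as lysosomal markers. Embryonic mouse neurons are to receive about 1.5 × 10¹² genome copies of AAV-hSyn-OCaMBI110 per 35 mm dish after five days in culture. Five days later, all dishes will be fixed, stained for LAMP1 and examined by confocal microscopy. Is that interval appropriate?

By day 5 at this dose, Orange CaMBI 110 has formed extensive puncta. That spoils live calcium imaging, because punctate neurons are weakly bioluminescent and unresponsive. Such recordings call for BRIC, or for day 4 with punctate cells excluded.

Here, however, no calcium response is needed, and the puncta are the very structures to be examined. Whether they lie at degradation sites remains an open question, and discarding punctate cells would remove the evidence. Fix on day 5, include the punctate neurons, and stain with the usual controls.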